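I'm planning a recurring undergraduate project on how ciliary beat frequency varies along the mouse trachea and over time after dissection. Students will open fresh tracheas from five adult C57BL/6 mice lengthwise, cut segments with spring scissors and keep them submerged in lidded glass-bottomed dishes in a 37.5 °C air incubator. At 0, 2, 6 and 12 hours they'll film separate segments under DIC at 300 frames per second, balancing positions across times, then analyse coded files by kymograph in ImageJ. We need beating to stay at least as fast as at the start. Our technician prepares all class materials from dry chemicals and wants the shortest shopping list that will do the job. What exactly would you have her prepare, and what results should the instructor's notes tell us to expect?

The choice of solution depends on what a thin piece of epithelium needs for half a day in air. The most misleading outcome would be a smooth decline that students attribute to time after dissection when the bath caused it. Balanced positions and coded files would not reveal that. So which ingredients actually prevent a decline? Potassium and fuel are sensible candidates, but reasoning cannot tell us what is safe to omit. It has been found experimentally that sodium chloride, potassium chloride and glucose sustain beating for twelve hours without added calcium, magnesium or buffer. Frequency actually climbs by about a third, for reasons that remain unknown, whereas it falls without glucose.

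The evidence is thin, so rehearse with one trachea, filming warm segments at 0, 6 and 12 hours. A rise with widespread beating means the bath is doing its job. A fall by six hours suggests checking the glucose and temperature first. Fast beating in only a few scattered cells indicates damage, however good the frequency looks.

Have the technician prepare 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, which is 8.77 g, 0.309 g and 1.80 g of the anhydrous chemicals per litre, and use it from dissection onward. The notes should predict the low twenties in hertz initially and about 30 Hz or slightly more later, with regions compared at matched times.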